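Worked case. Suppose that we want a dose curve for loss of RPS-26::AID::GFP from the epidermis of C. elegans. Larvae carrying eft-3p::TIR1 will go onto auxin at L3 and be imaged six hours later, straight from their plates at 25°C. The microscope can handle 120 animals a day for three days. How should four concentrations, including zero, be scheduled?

Devoting every session to dose presumes that the driver is suitable. That is risky when degradation happens at one stage and its result is sought at another. Maternal gld-1p::TIR1, for example, leaves hatchling RPS-26 unchanged even at 1 mM auxin, whereas sun-1p gives about 12% less at 250 µM. The cause is unknown, but that failure involves a different driver and a design that must carry a deficit from mother to offspring.

No such transfer occurs here. The eft-3p driver acts throughout the soma, and the cells being imaged contain TIR1 and receive auxin up to the moment of measurement.

All three sessions can therefore go to the dose curve. Image 30 larvae per concentration daily, using independent cultures and staggering transfers to keep exposures equal. Normalise to each day's untreated group, and treat days as replicates.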